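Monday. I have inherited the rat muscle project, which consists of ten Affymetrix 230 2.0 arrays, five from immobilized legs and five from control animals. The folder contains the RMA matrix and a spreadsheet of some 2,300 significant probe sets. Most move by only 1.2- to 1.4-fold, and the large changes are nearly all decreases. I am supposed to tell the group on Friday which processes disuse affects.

The big changes nearly all point down, with a crowd of tiny ones behind them. Such imbalance can leave RMA values bent with intensity, and the bend could explain most of this spreadsheet. Running enrichment now might just annotate an artifact.

I'll plot group difference (M) against average expression (A) and see whether the hits follow a curve away from zero. I'll also view each chip against a reference r, the mean of each row's middle 50%.

If there is curvature, I need one rank-invariant set shared by all ten chips. Starting with N noncontrol rows, I'll rank within chips, drop the (N − 5000)/4 whose ranks vary most, and re-rank, until four rounds leave 5,000. For each chip's log2 values x, I'll fit x − r against (x + r)/2 by lowess, span 0.25. Only those 5,000 enter the fit, which protects the real decreases. Then I'll subtract the interpolated curve from every row.

Once I see flatter plots and tighter replicates, I'll retest and compare lists. Vanished hits will be doubtful, though not disproved.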